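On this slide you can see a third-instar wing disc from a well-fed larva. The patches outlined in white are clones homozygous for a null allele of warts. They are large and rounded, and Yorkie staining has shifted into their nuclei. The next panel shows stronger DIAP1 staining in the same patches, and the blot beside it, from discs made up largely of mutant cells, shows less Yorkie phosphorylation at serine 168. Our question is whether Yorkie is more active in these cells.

Before answering, ask what was changed. There is a setting in which nuclear, underphosphorylated Yorkie would fool you. When TOR is inhibited, Yorkie can collect in wing pouch nuclei even as its enhancer binding and target transcription fall. High TOR creates trouble too, lowering DIAP1 protein and bantam activity without detectably inhibiting Yorkie. After either manipulation, you would want several transcriptional reporters before committing yourself.

But these cells lack warts, and nobody has interfered with TOR or the food supply. Warts is the very kinase that phosphorylates serine 168, allowing 14-3-3 proteins to hold Yorkie in the cytoplasm. Remove it, and Yorkie enters the nucleus, joins Scalloped and switches on targets such as diap1. With a direct change to the Hippo pathway, DIAP1 remains a useful readout.

So we read the slide in the ordinary way. Measure the nuclear-to-cytoplasmic Yorkie ratio and DIAP1 intensity against neighboring tissue, and normalize the phosphorylated band to total Yorkie. The changes all point in the expected direction, and we conclude that Yorkie is more active.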